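A hasty reader would call a compound harmless if kidney cells on a chip released no extra KIM-1, an injury marker. Yet the cells may be dying. The marker must be both made and shed into the outflow, and some compounds possibly hinder the shedding.

An NMR map of where a sugar touches a protein can likewise omit a key contact. Its spectral line must stay sharp to be measured, and exchange between bound and free states probably smears it away. Both methods demand something beyond the event being studied.

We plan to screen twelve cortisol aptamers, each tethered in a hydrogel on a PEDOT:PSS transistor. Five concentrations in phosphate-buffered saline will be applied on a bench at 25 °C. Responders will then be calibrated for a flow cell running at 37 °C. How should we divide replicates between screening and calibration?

The allocation assumes that every useful binder will pass the screen, but a readout with a second requirement loses whatever fails it. Binding corresponds to the injury or contact. The counterpart of shedding or a sharp line is probably a change in the shape of the charged DNA, since cortisol brings no charge of its own. An aptamer already in its binding shape at 25 °C would be rejected however often it was tested.

Unlike the other two readouts, this one can also reverse: temperature can erase or invert the response while binding persists. Spend the replicates across temperatures, running triplicates and a nonbinding strand at 18, 21, 25, 30, 35 and 37 °C, with about 15 minutes per concentration. Advance aptamers with reproducible dose responses in either direction at 37 °C, and take both sign and calibration from that temperature alone.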